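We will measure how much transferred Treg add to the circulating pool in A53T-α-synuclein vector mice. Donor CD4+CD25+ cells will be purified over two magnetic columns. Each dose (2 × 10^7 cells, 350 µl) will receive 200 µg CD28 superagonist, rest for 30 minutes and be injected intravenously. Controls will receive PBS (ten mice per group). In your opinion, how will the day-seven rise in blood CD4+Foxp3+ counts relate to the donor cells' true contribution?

The day-seven rise will probably overestimate the donor cells' contribution, because it will include expansion of the recipients' own Treg.

No wash follows the 30-minute incubation, so the CD28 superagonist is injected along with the cells. Very little will be bound to them. Even allowing a generous 100,000 binding sites per cell, 2 × 10^7 cells would capture only roughly 0.5 µg of the 200 µg added. Each mouse therefore receives almost the whole amount as free antibody, roughly 8 mg/kg, which is an active systemic dose. CD28 superagonist preferentially drives Treg proliferation without needing antigen. That expansion peaks within the first several days, and host counts are likely still to be raised on day seven.

The PBS group receives neither cells nor antibody, and CD4 and Foxp3 staining cannot distinguish donor from host. The difference between groups will thus combine surviving donor cells, their progeny and additional host Treg. The cell dose is large, so the donor share may well be substantial, but it cannot be recovered from these counts.

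Use congenically marked donors, such as CD45.1 cells in CD45.2 recipients, and count donor and host Foxp3+ cells separately with counting beads. Add a group given 200 µg antibody alone to measure its effect on the host. If the antibody is meant only to pretreat the donor cells, wash them thoroughly before injection.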